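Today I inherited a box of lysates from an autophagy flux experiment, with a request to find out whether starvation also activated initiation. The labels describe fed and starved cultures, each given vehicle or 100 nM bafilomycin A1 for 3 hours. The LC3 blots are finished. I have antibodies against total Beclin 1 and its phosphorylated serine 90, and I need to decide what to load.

My instinct is that any fed tube will serve as baseline, since the inhibitor acts at the lysosome. But this treatment also drives S90 phosphorylation without starvation, which could shrink my apparent response. I will load all four, normalize phospho signal to total protein, and answer the question with starved vehicle over fed vehicle. Fed drug over fed vehicle gets its own column. N-acetylcysteine should prevent that rise if oxidants cause it. Support for that mechanism is slim, so I would check by pretreating fresh fed cultures with 5 mM for an hour.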